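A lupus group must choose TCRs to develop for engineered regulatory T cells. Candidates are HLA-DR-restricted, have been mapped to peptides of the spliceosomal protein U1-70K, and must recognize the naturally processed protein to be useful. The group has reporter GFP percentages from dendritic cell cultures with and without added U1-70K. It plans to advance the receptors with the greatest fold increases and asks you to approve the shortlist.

**1. How could this ranking send the wrong receptors into development?**

Dendritic cells contain their own U1-70K and may present it. A receptor that detects this supply fires before anything is added, which pushes its fold increase toward one. The ranking could therefore eliminate a receptor with exactly the property the group wants.

**2. What must be measured before choosing?**

Most importantly, test unloaded presenters with HLA-DR blockade and with an isotype control, both at 10 µg/mL. Do the same for loaded presenters, and repeat with monocytes or blood mononuclear cells from that donor. For each pairing, calculate loaded minus unloaded, and unloaded isotype minus unloaded blocked, in percent GFP-positive cells. Replicates and an irrelevant TCR set the thresholds.

**3. Which candidates stay on the shortlist?**

Retain those with a blockable gain after loading, plus those with high, blockable baselines. Assess the latter's response to added protein on the quieter presenters. Before advancing them, knock down U1-70K in the presenters and try other donors sharing only the restricting allele, because alloreactive or cross-reactive receptors can also be blocked.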